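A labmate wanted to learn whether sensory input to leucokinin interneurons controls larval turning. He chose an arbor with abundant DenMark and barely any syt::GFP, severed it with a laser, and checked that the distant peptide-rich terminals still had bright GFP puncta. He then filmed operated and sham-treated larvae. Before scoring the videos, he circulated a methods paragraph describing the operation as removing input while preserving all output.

Choosing a supposedly input-only branch from these two markers is customary, but the cut may also remove output. The syt::GFP signal can largely represent dense-core peptide vesicles, leaving clear-vesicle synapses unseen even when distant terminals shine. Before attributing any turning change to lost input, he should compare nsyb::GFP and leucokinin staining in intact larvae. Puncta without peptide on that arbor would suggest output synapses, to be verified by serial immunogold electron microscopy. The bias rests on evidence from one cell class, but until he checks, either loss could explain a behavioral effect.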